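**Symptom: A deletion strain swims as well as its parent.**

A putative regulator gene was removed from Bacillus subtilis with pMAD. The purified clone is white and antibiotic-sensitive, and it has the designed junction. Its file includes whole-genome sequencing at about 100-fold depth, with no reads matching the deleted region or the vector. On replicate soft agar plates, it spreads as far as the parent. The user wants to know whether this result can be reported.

Most people would compare the replicate halo diameters and report no detectable defect, and here that is right. A normal phenotype is suspect when a pMAD knockout rests only on its junction and vector markers, because a copy acquired elsewhere during construction escapes both. Such clones need PCR with primers inside the deleted sequence. This clone, however, has deep genome sequencing, which would have produced reads from the gene wherever it lay. There are none, so no further PCR is needed. Report that the gene is dispensable for swimming under these conditions.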